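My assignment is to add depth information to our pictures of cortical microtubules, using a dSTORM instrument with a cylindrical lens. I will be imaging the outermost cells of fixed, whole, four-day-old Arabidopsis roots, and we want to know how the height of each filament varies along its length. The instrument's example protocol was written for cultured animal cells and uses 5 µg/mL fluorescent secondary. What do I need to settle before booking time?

I will bring the secondary down to 0.04 µg/mL, keeping primary at 1.0 µg/mL. Excess secondary raises background and worsens localization in these roots, and fitting spot shapes for depth needs low background too. The warning that animal-cell doses can leave no clear filaments rests on bench experience alone, and labs' results differ, so my first booking will include matched roots at 0.1 and 5 µg/mL. I expect the dilute ones to fit more precisely, and I will use the most precise condition that leaves filaments unbroken.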